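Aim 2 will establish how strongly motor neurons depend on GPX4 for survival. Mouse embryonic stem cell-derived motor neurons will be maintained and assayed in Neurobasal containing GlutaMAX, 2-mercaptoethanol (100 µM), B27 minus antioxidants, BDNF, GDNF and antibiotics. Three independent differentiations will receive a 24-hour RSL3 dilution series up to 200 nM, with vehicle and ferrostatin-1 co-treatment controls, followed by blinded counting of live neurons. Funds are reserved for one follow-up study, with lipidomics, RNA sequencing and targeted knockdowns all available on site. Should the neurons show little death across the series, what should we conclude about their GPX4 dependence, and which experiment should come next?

A flat curve would tell you about GPX4 only if the enzyme was inhibited and the medium wasn't covering for its loss. The obvious source of cover would be the vitamin E in B27, but you have removed that. Twenty-four hours is normally long enough for RSL3 to kill sensitive cells, although 200 nM is a modest ceiling. Ferrostatin-1 can't help interpret survival, since there would be nothing to rescue.

That leaves the 2-mercaptoethanol, and what the cells do with it. It reacts with cystine to give cysteine and a mixed disulfide, both of which enter cells without the usual cystine transporter. Cells reduce the disulfide, keep the cysteine and release the mercaptoethanol to fetch more. So 100 µM can sustain cysteine delivery throughout maintenance and treatment.

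At first I'd expect that to matter only for erastin, because RSL3 acts downstream of glutathione. But cysteine also feeds the production of hydropersulfides, which quench lipid radicals independently of GPX4. Extracellular thiols can also improve selenium uptake from the selenite in B27, potentially leaving more GPX4 to inhibit. Either could push the lethal dose beyond your series, but findings on whether 2-mercaptoethanol protects against RSL3 vary from lab to lab. I think that is a substantial risk, though I can't predict the size of the shift in these neurons.

Would your on-site methods resolve it? Lipidomics and sequencing would describe the protected state without identifying its cause, and a GPX4 knockdown could be cushioned by the same medium.

I would therefore conclude only that the neurons tolerate 200 nM RSL3 in this medium, with their GPX4 dependence unresolved. Spend the follow-up repeating the series with and without 2-mercaptoethanol, withdrawn a day or two beforehand from cultures plated at equal density. Keep vehicle and ferrostatin-1 in both arms to reveal any harm from withdrawal itself. If RSL3 now causes death that ferrostatin-1 prevents, the medium was probably masking their dependence.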